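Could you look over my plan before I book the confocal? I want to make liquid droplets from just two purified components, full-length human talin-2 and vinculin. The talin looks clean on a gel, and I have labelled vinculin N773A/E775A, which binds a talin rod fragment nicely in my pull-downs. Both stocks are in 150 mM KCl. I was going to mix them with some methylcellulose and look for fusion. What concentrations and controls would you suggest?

Change the vinculin before you book anything. Its head grips its tail at two contacts, and your mutant loosens just one. That can pass a pull-down while leaving it too closed to condense autoinhibited talin-2. Add K944Q, R945Q and K1061Q to your existing full-length construct. Switching to the talin-binding D1 fragment will not give droplets either.

Premix the new protein with talin-2 and try an equimolar series from 1 to 6 µM. Aim for 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM each of MgCl2, EGTA and DTT, 0.2 mM ATP and 0.25% methylcellulose (4000 cP), plus oxygen scavenger. Count the KCl from your stocks, as salt affects condensation.

After an hour at room temperature, measure total droplet volume to choose a concentration, then check fusion and photobleaching recovery at matched ages. Wild-type vinculin should fail, as should the five-site mutant with talin binding blocked by A50I. The two-contact requirement is established only in low-salt, crowded mixtures, so retest your double mutant alongside if you change buffers.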